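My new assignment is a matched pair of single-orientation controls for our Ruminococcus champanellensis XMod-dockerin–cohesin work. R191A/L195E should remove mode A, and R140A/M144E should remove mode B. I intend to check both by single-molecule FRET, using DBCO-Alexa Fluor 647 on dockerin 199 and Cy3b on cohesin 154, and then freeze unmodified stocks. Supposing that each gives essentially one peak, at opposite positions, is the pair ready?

The symmetry would be persuasive, but only half of it holds without dye. R140A/M144E retains little mode B in either FRET or dye-free pulling. R191A/L195E loses its mode A peak in FRET while still binding mostly in mode A when pulled without dye. The dockerin's acceptor label works against mode A in that mutant, so neither its sister mutant nor a two-peak wild type can vouch for it.

Each mutant therefore gets its own comparison, labeled against unlabeled, on the atomic force microscope. Staying on one instrument matters because some of the gap between FRET and pulling may come from the assays themselves.

I'll match our working buffer and binding time as closely as possible, tether site-specifically, and retract at 400 nm/s. A trace counts if a ddFLN4 marker unfolds on each partner. Mode A comprises the high-force ruptures and the low-force ones preceded by XMod unfolding. Unlabeled wild type must show both modes.

I'll mark each stock with its unlabeled pulling fraction, and keep R191A/L195E out of the single-orientation box.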